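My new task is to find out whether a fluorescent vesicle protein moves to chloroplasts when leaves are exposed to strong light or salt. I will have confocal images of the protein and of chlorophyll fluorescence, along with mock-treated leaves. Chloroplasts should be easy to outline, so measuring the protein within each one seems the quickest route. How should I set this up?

I should inspect images and two-channel line profiles under each stress before picking a score. A chloroplast outline gives no credit to protein parked just outside it. Tagged RalA collects beside mitochondria in CCCP-treated human cells, so in leaves I will treat adjacent signal as a possibility to look for.

Where the peaks coincide, I will use overlap. Where they are offset, I will measure proximity, scoring how far the two thresholded signals share small sliding windows. Each stress will be compared with mock-treated leaves on the same metric.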